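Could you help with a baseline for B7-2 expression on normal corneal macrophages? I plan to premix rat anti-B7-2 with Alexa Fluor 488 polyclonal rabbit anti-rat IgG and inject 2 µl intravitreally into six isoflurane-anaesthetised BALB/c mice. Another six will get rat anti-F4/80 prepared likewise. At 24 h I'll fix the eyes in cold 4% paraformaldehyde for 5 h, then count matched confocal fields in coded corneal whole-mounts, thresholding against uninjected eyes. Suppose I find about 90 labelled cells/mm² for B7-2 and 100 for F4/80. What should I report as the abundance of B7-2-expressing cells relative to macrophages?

Let's start with what antibody staining relies on. In fixed or chilled cells that have been blocked and washed, retained fluorescence mostly reflects antigen binding. Here we have warm, living macrophages with 24 hours to feed.

We are also premixing rat IgG with a polyclonal rabbit secondary, which makes immune complexes. Mouse Fc receptors bind these avidly, and macrophages ingest them, as well as taking up protein by pinocytosis. Alexa Fluor 488 stays bright in endosomes, so a cell with no B7-2 can score positive. Uninjected eyes correct only for autofluorescence.

Could uptake be large enough to matter? It could plausibly label most macrophages the reagent reaches. We would then expect similar counts with almost any primary antibody, just like 90 and 100 cells/mm². Even the F4/80 count may reflect uptake.

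So we shouldn't report 90% B7-2 expression. We have two densities of labelled cells, probably dominated by uptake, and the true proportion is undetermined. An isotype-matched rat IgG, premixed and injected identically, would probably give a similar count. For the baseline, we should fix uninjected corneas, block Fc receptors, co-stain with directly labelled anti-B7-2 and anti-F4/80 alongside isotype controls, and report the fraction of F4/80-positive cells that also carry B7-2.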